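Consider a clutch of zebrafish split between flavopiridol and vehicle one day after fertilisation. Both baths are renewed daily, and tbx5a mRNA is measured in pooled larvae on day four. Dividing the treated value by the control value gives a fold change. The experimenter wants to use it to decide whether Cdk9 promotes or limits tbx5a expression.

Fold change reflects initial inhibition plus subsequent adaptation. By day four, polymerase II Ser2 phosphorylation can recover despite redosing, while Cdk9 accumulates and gata4 swings from low to high. Activity must therefore be measured as R = normalised treated phospho-Ser2 / normalised same-age control phospho-Ser2.

Low R alone is insufficient, since cancer cell transcripts can rebound within a day under other CDK inhibitors while phosphorylation stays suppressed. Adaptation takes time, so early samples contain least of it.

Hence, measure R and tbx5a within hours and through harvest, and infer direction from the earliest sample with R clearly below one.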